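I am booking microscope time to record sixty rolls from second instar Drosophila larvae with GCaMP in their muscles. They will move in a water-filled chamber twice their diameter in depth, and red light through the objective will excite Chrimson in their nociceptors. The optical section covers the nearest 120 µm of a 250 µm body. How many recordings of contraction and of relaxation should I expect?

Pinning the larvae is the usual fear, but your chamber leaves them room to turn.

What affects your count is that stimulus and observation come from the same side. When an animal orients to a stimulus, the surface it presents is no longer random, and a shallow view inherits that preference. Here the red light supplies the direction, and your section holds either muscles entering the C-bend or muscles leaving it. Counting on thirty of each could leave you well short of relaxation.

Although you might expect withdrawal, larvae roll toward the side receiving nociceptive input. About 80% of rolls triggered by exciting nociceptors with blue light through the objective show the facing muscles contracting, probably because the nearer nociceptors are driven harder. Plan provisionally for fifty contracting views and ten relaxing ones, but check with a pilot, since the ratio is only loosely known and red light, which penetrates further, may give a weaker bias. Clockwise and counterclockwise rolls can still come out even, so score phase separately. If you need thirty relaxing views, book time for about 180 rolls, or activate the downstream Goro command neurons, which have yielded both views.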